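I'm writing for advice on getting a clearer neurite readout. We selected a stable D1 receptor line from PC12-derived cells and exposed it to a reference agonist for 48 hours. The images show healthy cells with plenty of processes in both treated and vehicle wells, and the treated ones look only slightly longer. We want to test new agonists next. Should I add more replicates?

Lower the baseline before adding replicates. Those vehicle-well processes probably reflect the cells' own dopamine acting on D1, which persists despite selection.

Carry a fresh culture in 10 µM haloperidol to shield the receptor, right through seeding. Next day, remove it with thorough washes. Prevent renewed self-stimulation by depleting dopamine with 10 µM reserpine for the entire 48–72 hour treatment. Score each agonist as its outgrowth under reserpine minus vehicle outgrowth under reserpine.

The mechanism is inferred from pharmacology, so verify that reserpine and the D1 blocker SCH-23390, separately at 10 µM, each reduce your background.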